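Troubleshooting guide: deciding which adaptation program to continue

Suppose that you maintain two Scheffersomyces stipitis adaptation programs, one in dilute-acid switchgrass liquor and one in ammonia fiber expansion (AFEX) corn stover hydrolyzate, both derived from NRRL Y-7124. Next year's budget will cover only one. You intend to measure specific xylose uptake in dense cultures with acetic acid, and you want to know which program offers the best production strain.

The risk is that the sugar used to grow the inocula will make this decision for you. After xylose preculture, AFEX-adapted strains lead, while strains adapted only in liquor are no faster than the parent. After glucose preculture, the liquor strains are two to three times as fast as the parent, and the AFEX strains look ordinary. Either screen alone can hide about half of the improved strains, enough to make a productive program seem worthless.

This behavior is established for one liquor-adapted line in defined medium. Start with the following steps, which will also show whether your lines share it.

1. Grow every candidate and the parent in two defined-medium precultures, one with 150 g/L glucose and one with 150 g/L xylose, at pH 6 and 25°C for 96 h.
2. Measure residual sugar and ethanol at harvest. Liquor adaptation may ease the change from glucose to xylose, but the cells could simply be in better shape when collected.
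3. Inoculate defined medium at pH 6.0, containing 75 g/L xylose and 5, 10 or 15 g/L acetic acid, to an A620 of 50.
4. Calculate xylose consumed per unit of biomass per hour and average it over the acid levels. Divide by the parent's average from the same preculture sugar. Keep two separate rankings.
5. Shortlist the winners of each. Keep a xylose-grown winner even if it comes last after glucose and your process consumes glucose first. The glucose-grown order carries over only weakly to glucose-rich switchgrass hydrolyzate, where a bottom-ranked strain can make the most ethanol per liter per hour.
6. Ferment your production hydrolyzate with the whole shortlist, comparing volumetric as well as specific rates.

Keep both programs running until that last comparison, and then fund the one that supplies its best strain.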